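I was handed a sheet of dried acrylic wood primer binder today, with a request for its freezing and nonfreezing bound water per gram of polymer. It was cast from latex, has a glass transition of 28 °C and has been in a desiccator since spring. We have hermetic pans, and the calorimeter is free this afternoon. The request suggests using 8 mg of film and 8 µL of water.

I could finish today, but would the water actually be inside the polymer? It needs days to get there, and I can't count on a few temperature cycles to hurry it. I might see no freezing bound water and report as little as half the true bound total. I'll move the booking to next week.

Today I'll cut matching pieces, record their dry masses and submerge them in excess deionized water for seven days. I'll weigh spares daily, since that duration rests on only a few related acrylics. If they keep gaining, I'll report a fixed-time result.

Then I'll seal and weigh a wet piece, run heat, cool and heat between −60 and 60 °C at 5 °C/min, and integrate the following cooling scan. Heat divided by crystallization enthalpy, whose value I must state, gives free water near −20 °C and freezing bound water around −40 to −50 °C. Subtracting both from total water leaves the nonfreezing portion, and everything gets divided by dry mass. If there's no cold peak, I'll soak longer before writing zero.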